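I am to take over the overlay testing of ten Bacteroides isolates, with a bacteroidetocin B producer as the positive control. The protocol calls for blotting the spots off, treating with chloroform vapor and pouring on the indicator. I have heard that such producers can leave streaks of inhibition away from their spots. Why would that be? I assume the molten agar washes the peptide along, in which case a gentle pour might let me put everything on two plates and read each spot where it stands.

I should expect the streaks. Strains making bacteroidetocin A or B often give irregular clearing in this procedure, and some of it can lie far from the producer.

My explanation is only a possibility, though. The peptides may penetrate agar poorly and get carried over the surface by the overlay, but the filter paper could instead spread them before I pour anything. A gentle pour therefore gives me no grounds for trusting position. Nor can I choose a safe distance between spots, since the reach of the patches is not established. Whichever step is responsible, I could end up crediting an inactive isolate and discarding the active one.

So the positive control gets its own plate. The unknowns can share for the first round, but I will draw around each spot before blotting and search the whole lawn afterward. Any ambiguous patch goes in my notebook without a strain name, including one that sits over a drawn circle.

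The step that settles things is the retest. I will put each possible source alone on duplicate plates, and take a producer-free plate through the same blotting, chloroform and overlay. This works without my knowing how the peptide moves, because each plate has at most one candidate on it. If streaks get in the way of reading, pouring without swirling is the first thing I will try. I will not treat a longer streak as evidence of a stronger producer.

If the producer-free lawn has gaps, I will sort out my technique and run the set again. If it is intact and nothing clears elsewhere, the first patch stays unconfirmed. If only compact zones appear, I will score them as usual. If stray clearing returns only with a particular isolate, I will record that isolate as active and keep it on separate plates.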